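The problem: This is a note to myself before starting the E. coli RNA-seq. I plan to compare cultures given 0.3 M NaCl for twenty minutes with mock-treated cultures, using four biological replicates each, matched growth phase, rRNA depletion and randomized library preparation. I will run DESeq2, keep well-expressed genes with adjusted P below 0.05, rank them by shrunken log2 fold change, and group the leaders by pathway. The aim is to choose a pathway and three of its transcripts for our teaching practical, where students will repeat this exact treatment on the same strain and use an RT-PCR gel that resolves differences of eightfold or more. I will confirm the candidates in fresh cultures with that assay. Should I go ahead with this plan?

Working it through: What I am counting on is that some pathway has three well-expressed transcripts that change at least eightfold at twenty minutes. A ranking will produce leaders even if they all change only threefold, and then the students would see nothing convincing.

How might that happen? A salt shock can briefly inhibit transcription while cells take up potassium and recover turgor, so I could sample before induction. Alternatively, osmoprotectants in a rich medium could shorten the response. But 0.3 M NaCl is a moderate shock for E. coli, and I know as background that proV, proW and proX are induced very strongly on about this timescale, often well beyond eightfold. The trehalose genes and other osmotic genes offer alternatives. A uniformly weak response seems unlikely, and the sequencing would show it before I bought primers.

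Could normalization mislead me? DESeq2 measures change relative to the bulk of genes, so a global fall in mRNA could exaggerate induction per cell. I am making no claim about molecules per cell, however. I need bands that differ, and my confirmation uses the very gel assay the students will use. That step would also expose PCR saturation or an unusable primer pair.

Then there is the ranking itself. Large fold changes favour genes that start nearly silent, which need not be those most important for surviving salt, and three hits from one operon are hardly independent evidence for a pathway. Those objections would matter if I were explaining osmotic tolerance. For a demonstration with an eightfold detection limit, a nearly off-to-on operon is ideal, and fold change is the property I should select on. The expression filter and shrinkage deal with noisy low counts, while fresh cultures test whether I picked lucky overestimates. Since the strain and treatment stay the same, I am not extrapolating to new conditions either.

None of these doubts survives, and I am confident that I will find a usable trio, most likely in compatible-solute uptake. I will go ahead as written.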